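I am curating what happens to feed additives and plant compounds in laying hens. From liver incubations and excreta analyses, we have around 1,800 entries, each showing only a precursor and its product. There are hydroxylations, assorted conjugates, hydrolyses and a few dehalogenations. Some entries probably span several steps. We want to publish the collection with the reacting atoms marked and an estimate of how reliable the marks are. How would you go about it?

Your first decision is the atom mapper. Choose maximum common substructure (MCS) alignment. Your entries leave out co-reactants, and on such data RXNMapper falls some 15 to 20 points behind in exact labels. It probably recruits existing atoms into added groups, creating bond changes that never happened. This does not affect all learned mappers equally, as LocalMapper keeps pace with MCS.

Alignment alone will not match expert conventions, so proceed as follows.

1. Set aside multistep entries, simultaneous transformations and chiral inversions, which this procedure does not cover.
2. Standardise charges and tautomers, count heavy atoms and test subgraph containment.
3. Detect glutathione conjugates early, since their bond orders can change, and mark the atom bonded to the incoming sulfur.
4. When a larger product contains its precursor, mark atoms that acquire a neighbour. For carnitine conjugates, mark the carboxyl carbon.
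5. When a smaller product fits inside its precursor, mark the carbon leaving at the cut. If a heteroatom leaves, mark its retained neighbour. For hydrolysed esters, mark the carbonyl carbon, or the phosphorus or sulfur in inorganic esters.
6. Class everything else as complex. Mark the halogen-bearing carbon in oxidative dehalogenation. With identical skeletons, mark altered hydrogen counts or charges. Otherwise, loosen the MCS and mark altered environments. Hydrolysis takes both carbons for epoxides and the carbonyl carbon for lactones.
7. Extend marks to symmetry-equivalent atoms and store the rule responsible.

Concentrate review on complex entries, where roughly one in five may be wrong.

Evidence for both the ranking and the rules is narrow, so validate on your hens. Hand-annotate n = 1.96²p(1−p)/e² random entries, about 140 for expected accuracy p = 0.9 and margin e = 0.05. Publish exact, partial and neighbour-only fractions separately, along with your exclusions, because accepting any overlap can make RXNMapper look best. Examine partial matches for precursor atoms mapped into added groups.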